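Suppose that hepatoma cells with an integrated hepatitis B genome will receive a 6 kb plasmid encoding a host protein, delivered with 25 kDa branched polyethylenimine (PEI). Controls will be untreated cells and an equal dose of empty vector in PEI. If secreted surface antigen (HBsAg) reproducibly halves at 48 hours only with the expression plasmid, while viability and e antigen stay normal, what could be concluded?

An isolated fall after transfection raises the question of whether the delivered material, whatever it encodes, is responsible. That confusion arises when the material is active in itself and no control reproduces its activity. Branched PEI carrying 30–40 nucleotides of unmodified DNA can give just this pattern without targeting anything. A plasmid control misses it, so oligonucleotide experiments need a non-targeting complex of matching length.

Here, however, the test cargo is itself a plasmid. PEI with plasmid does not share the suppressive activity of the short-DNA complexes, and empty vector is a like-for-like comparison.

The ordinary reading therefore stands: expressing this construct lowers secreted HBsAg in these cells. Report the reduction relative to empty vector, with its uncertainty, and proceed to ask how the protein acts.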